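When a child calls a steeply falling tone "rising", you might hastily decide that she hears the movement backwards. But listeners answer partly by how high a sound is overall, and a steep fall may start very high. Height gets recorded as direction.

Now take bacteria on oil-misted agar. A wide halo supposedly means powerful surfactant, yet the widest needn't belong to the strain with the most active extract, probably because some molecules travel farther. In both fields, two quantities go in and only one gets the credit.

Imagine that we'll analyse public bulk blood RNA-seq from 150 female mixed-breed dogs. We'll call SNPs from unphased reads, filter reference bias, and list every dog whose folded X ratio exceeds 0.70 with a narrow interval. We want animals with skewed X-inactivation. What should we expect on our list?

Skew will get the credit here, but what else goes in? Where we had height and mobility, we have imbalance extending beyond the X. We don't know its cause, but a small share of public dog samples have it. So expect that the list may be too long, with unskewed dogs among the real cases.

You won't spot them by staring at the X, because a tight, chromosome-wide imbalance can arise either way, even after your filtering. Take the two autosomes closest to it in size, and run the very same pipeline on each dog. Balanced ones typically give folded estimates of 0.50–0.60. If even one of the two reaches 0.60, reject that sample.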